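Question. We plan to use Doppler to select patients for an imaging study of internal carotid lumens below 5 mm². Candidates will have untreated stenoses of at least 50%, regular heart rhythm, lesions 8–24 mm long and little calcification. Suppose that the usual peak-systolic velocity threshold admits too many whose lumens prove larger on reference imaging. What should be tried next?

Model answer. One threshold is being applied to cases of differing shape. Selection on a score enriches for everything that boosts it, wanted or not. In vision experiments, for instance, a sorting rule can earn higher accuracy when barely visible items share an answer, probably because failing to see becomes informative. That advantage is easily misread as better processing.

Here the unwanted boost may come from length. The threshold would admit long, wider lesions, and raising it would discard more short, tight ones.

From about 7 mm, longer carotid stenoses can have higher velocities for their area, although the reason is unknown and reports conflict. Check first whether the wrongly admitted lesions are unusually long. Record total length, including the mildly narrowed ends, and fit velocity against length divided by reference area, sampling both sides of the threshold. Invert that fit to estimate area, and switch to it for screening only if it selects better than velocity alone in patients left out of the fitting.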